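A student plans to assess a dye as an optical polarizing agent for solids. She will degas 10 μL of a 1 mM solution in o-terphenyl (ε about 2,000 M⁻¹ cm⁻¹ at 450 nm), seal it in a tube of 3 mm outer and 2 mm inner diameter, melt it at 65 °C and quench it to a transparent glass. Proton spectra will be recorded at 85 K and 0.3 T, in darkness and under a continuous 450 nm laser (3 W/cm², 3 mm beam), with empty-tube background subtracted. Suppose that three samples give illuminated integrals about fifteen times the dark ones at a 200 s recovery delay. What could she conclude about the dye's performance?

The dark and illuminated spectra come from the same sample at the same delay, with background removed, so their ratio measures the gain in signal. At 1 mM the dye supplies a tiny fraction of the protons, so a fifteenfold rise must involve the o-terphenyl matrix, presumably through spin diffusion.

Could the front of the sample absorb so much light that the interior goes unexcited? The absorbance across 2 mm is 2,000 × 0.001 × 0.2 = 0.4, so about 40% of the light reaches the far side. The glass is transparent, the beam is about as large as the sample, and the average intensity is roughly two-thirds of that at the front. The whole volume is therefore well illuminated, and this modest gradient does not alter the assessment.

She can conclude that the dye is an effective optical polarizing agent, reproducibly giving about a fifteenfold enhancement of the bulk proton signal at 0.3 T and 85 K, with this illumination and a 200 s delay.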